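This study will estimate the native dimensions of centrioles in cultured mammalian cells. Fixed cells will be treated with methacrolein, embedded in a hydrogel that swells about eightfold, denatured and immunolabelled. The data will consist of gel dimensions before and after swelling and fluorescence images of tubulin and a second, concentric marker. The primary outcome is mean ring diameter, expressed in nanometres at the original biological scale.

Eligibility for analysis will depend first on anchoring time. Samples must receive a separate incubation of 7–10 minutes in 0.1% methacrolein at 37 °C, ended promptly with two or three 5-minute PBS washes. The hours customary for other anchors leave centrioles expanded around fivefold inside an eightfold gel. Simple division by gel swelling would then understate their size by around 40%.

The scale will be validated with this formula: local expansion = expanded tubulin diameter / independently established native tubulin diameter. We will average approximately 20 end-on centrioles, measured at the same level along their length. Acceptance requires agreement with the gel factor, uninterrupted staining and a preserved diameter ratio between the two markers. Only accepted preparations will be converted to native units.

Failure will trigger an anchoring series of 3, 7, 10 and 20 minutes, as very brief treatment also yields small rings. Denaturation will be tuned afterwards, with agreement between factors as the goal. The window has little independent confirmation, so validation will be repeated whenever the fixative or sodium acrylate batch changes.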